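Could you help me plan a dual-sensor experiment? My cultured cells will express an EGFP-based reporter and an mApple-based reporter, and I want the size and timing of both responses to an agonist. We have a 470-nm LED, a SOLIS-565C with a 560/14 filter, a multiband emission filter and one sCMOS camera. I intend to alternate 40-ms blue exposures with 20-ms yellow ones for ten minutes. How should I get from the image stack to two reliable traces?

Begin with the light path, because separating odd and even frames only separates the LEDs. Each frame still contains whatever that LED excites.

Your SOLIS has a secondary emission peak at roughly 425 nm, which can leak through the 560/14. That could excite the green reporter during red exposures and make your red responses look smaller. It hasn't been shown that the leak is large enough to do so, but I would install a 450-nm longpass on the excitation side, given how little it costs.

Next, prepare a dish with just the green reporter and a matching untransfected dish. Record both with your intended powers and your 40-ms and 20-ms exposures. Using blank-subtracted values, calculate:

Green in red frames = control F565 × (experimental F470 / control F470).

If this is negligible against your red signal, those frames need no unmixing. Otherwise, record the controls with and without the longpass. A reduction beyond the filter's normal loss demonstrates the violet leak. Without that reduction, look to direct excitation or a badly matched blank. Make sure the red frames are clean before using them to correct anything.

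Then calibrate the green frames. Your 470-nm LED excites mApple directly, longpass or no longpass, typically placing several percent of the red fluorescence there. The fraction grows with blue energy relative to yellow, where energy is power times exposure, so your longer blue exposure pushes it up. Image purified mApple and plain buffer under both LEDs and calculate:

C = (mApple at 470 − buffer at 470) / (mApple at 565 − buffer at 565).

Finally, work out C × F565 for your cells. When it is an appreciable part of the green signal, subtract it from F470 before computing ΔF/F, and revisit C if the channels' cross-correlation develops a negative dip at zero lag. When it is small, spare yourself the added noise and compute both traces without subtraction.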